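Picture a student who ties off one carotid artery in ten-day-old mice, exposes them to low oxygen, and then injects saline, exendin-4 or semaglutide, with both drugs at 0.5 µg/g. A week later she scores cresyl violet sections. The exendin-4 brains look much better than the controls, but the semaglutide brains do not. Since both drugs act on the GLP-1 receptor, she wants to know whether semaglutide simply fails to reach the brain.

Her first tool should be a glucometer. In injured pups, semaglutide can cause rapid, prolonged, sometimes fatal hypoglycaemia at a dose where exendin-4 does not. Low glucose worsens brain damage, so it could cancel real protection. She should measure glucose in every injured group before dosing and at 30 minutes, 2 hours and 24 hours, and count deaths. If it falls, she should retest vehicle and single semaglutide doses of 0.5 and 0.25 µg/g, each with and without 2 mg/g oral glucose, confirming correction. Masking remains unproven, but rescue at the original dose, against vehicle plus glucose, would support it.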